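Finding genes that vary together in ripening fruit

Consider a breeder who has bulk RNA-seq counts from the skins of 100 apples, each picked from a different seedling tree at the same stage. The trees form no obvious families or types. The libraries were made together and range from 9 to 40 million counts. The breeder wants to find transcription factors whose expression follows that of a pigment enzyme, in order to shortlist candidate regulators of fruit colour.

Ranking correlations straight after scaling can give the wrong shortlist. Scaling assumes that counts grow in proportion to library size, and for many genes they do not. A gene with log-scale slope b against the scaling factor retains slope b − 1. Two such leftovers can manufacture a correlation or cancel a real one, even within one batch whose principal components look unremarkable.

The essential step is therefore a test of each gene. Let L be the log of each sample's total filtered raw counts, and calculate the Spearman correlation of every normalized gene with L. By chance, about 95% should lie within ±2/√n, which is ±0.2 for these apples. If they do, scaling suffices.

An excess in either tail calls for gene-wise correction. Because these trees offer no groups from which to build pseudo-replicates, fit log expression = a + cL separately for each gene and correlate the residuals. This also removes any real biology that tracks L, so check that known pigment genes still vary together, and confirm the leading candidates by qPCR.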